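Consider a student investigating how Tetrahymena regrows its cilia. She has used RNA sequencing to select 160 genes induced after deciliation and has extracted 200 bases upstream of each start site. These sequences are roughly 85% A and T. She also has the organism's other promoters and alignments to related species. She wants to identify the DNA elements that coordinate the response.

**Why is one search against a background matched to her sequences insufficient?**

That model predicts many AT-rich words by chance. A functional AT-rich site with modest enrichment can therefore be lost among all the possible motifs being searched.

**What should she run instead?**

She should search once with a local background and once with a background from all Tetrahymena promoters, holding other settings fixed, and take the union of the candidates. Either model can miss motifs. The benefit is uncertain in a genome that is AT-rich throughout, so she should compare the backgrounds' compositions and check recovery of any established elements.

**How can she distinguish promising elements from products of base composition?**

She should measure enrichment against 10,000 dinucleotide-preserving shuffles, with p equal to the fraction matching or exceeding her count. Next, she should compare proximal sites with those in the preceding 200 bases by a one-sided binomial test at probability 0.5. Finally, a one-sided rank-sum test shows whether sites are more conserved than other promoter bases. Motifs clearing all three after multiple-testing correction rank highest.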